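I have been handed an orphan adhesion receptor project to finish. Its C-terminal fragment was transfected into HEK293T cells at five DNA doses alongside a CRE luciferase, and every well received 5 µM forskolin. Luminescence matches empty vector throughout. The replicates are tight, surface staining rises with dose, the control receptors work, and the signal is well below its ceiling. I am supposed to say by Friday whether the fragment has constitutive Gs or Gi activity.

I am tempted to write "neither", but these wells only show stimulation minus inhibition. If the fragment activates both proteins, more DNA strengthens both, and they could cancel along the whole titration. None of my quality checks would notice. For Friday, I can only claim no net change at 5 µM.

What I most need is to shift the balance, since a quiet cyclase favors seeing Gs and a strongly driven one favors seeing Gi. I will run a forskolin curve in our own cells, then repeat the titration at zero, submaximal and high forskolin, provisionally 0, 5 and 50 µM. Each receptor reading gets divided by empty vector with the same cell line, total DNA and treatment. A rise at zero that becomes a fall at high forskolin would suggest both pathways.

Then I need to remove each side. At submaximal forskolin, I will uncouple Gi/o with pertussis toxin, treating the vector wells too. An upward shift would support Gi/o, and a dose-dependent climb above vector would point to Gs. Gz would escape this treatment.

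Next I will compare Gαs/olf knockout cells with their parent, looking for lost stimulation (Gs) and emerging suppression (Gi). The knockout may lose most of its forskolin response. If so, I can restore the window with a C-terminally truncated Gαs that supports cyclase but cannot couple to receptors.

Known constitutive Gs and Gi receptors must go through both interventions. I will confirm any coupling by G-protein dissociation BRET, expecting a lower acceptor/donor ratio. I will also check whether deleting the first three tethered-agonist residues removes activity at comparable surface expression, including with Gi blocked.

I do not know how common cancellation is, so the fragment may well be silent. If everything stays flat with working controls, I will write "no detectable constitutive Gs or Gi activity". Gq, G12/13, ligand responses and native tissue will remain open questions.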